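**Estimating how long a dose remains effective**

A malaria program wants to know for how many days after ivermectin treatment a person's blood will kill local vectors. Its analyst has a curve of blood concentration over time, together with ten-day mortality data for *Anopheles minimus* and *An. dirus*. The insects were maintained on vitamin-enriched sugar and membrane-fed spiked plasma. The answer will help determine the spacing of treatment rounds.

Most analysts would fit each LC50 and read off when the drug curve falls below it. However, those thresholds describe plasma meals. Relative to whole blood, plasma understates killing of *An. dirus*, shortening its predicted window, and overstates killing of *An. minimus*, lengthening it. This reversal is unexplained, and a common protein-binding adjustment cannot repair it. Extended vitamin feeding shortens the *An. dirus* window further, because it can raise the LC50 by more than half.

Obtain new thresholds before modeling:

1. Supply 5% multivitamin syrup with 5% sucrose for the first 48 adult hours only, and 10% sucrose thereafter.
2. After 16–20 hours on water, feed spiked fresh whole blood to females aged 5–7 days.
3. For each species, fit ten-day mortality = b + (1 − b) × C^h / (LC50^h + C^h), with concentration C, baseline mortality b and slope h.
4. Compare each LC50 with the whole-blood drug curve.

Brief supplementation appears to lower b while moving the LC50 little. Evidence is limited, so verify both against a sucrose-only group.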